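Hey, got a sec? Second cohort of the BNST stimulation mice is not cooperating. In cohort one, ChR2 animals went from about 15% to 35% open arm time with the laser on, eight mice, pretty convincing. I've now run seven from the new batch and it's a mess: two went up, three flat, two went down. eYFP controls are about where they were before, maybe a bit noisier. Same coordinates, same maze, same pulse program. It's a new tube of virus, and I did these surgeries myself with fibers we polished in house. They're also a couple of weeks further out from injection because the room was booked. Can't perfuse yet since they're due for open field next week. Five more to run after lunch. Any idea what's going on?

My best bet is variation in the surgeries and implants. Neighboring BNST subregions push anxiety in opposite directions, so small misses could give you this mix, though two decreases could also be maze noise. In order, I'd suspect:

1. Placement. Oval nucleus activation tends to increase anxiety, while anterodorsal activation reduces it. Compare your leveling and depth reference with cohort one's, and check with dye before more surgeries.
2. Light delivery. Poor polishing could explain the flat mice. Measure leftover fibers, and in future implant only those transmitting at least 80%.
3. Expression. A different titer could change strength or spread, with the extra weeks probably mattering less. Compare lot, titer, serotype and thaw history, and match the dose next time.

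Over lunch, clean the connectors and measure power at the patch cord tip. Match cohort one's output, then run the last five with the protocol unchanged. If the spare fibers transmit badly, postpone those five while you work out a correction, since maze retests are unreliable.

Use next week's open field to see whether each mouse shifts the same way again. If you try other powers after that, go lower as well as higher, with eYFP controls at each, since stronger stimulation can sometimes weaken or reverse an effect, though that's a long shot here. Afterward, stimulate, perfuse 90 minutes later, and map fiber tips, expression and c-Fos blind to behavior, alongside cohort one's sections. If well targeted, activated mice still scatter, the first cohort may have overestimated the effect, and you'll need a larger replication.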